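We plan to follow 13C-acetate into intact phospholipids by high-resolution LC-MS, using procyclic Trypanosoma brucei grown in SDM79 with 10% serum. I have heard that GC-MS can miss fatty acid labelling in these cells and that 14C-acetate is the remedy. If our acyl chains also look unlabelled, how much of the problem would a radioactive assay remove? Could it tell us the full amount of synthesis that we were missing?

Your instrument is the detail that matters, because the known miss concerns GC-MS. That is a reason to check your LC-MS, which may or may not detect the label.

The radioactive assay does solve the detection problem in these cells. With [1-14C]acetate, fatty acids and sterols each incorporate roughly 10 nmol per hour per 10^8 cells. I cannot promise that all of this is signal that mass spectrometry misses. A large fatty acid pool may dilute the 13C, but the assays also differ in label position and readout, and the 14C rate could be overestimated. Nor does it give total synthesis, since it omits other precursors.

Label a parallel culture of 10^8 cells for 16 hours in 5 ml with 4 mM acetate and 10 µCi. Transesterify half the lipid extract and count the methyl ester band after thin-layer chromatography. Divide by the medium's dpm per nmol of acetate, correcting for the split, loading, time and cell number.

Report that rate as retained acetate, and treat flat LC-MS enrichment as an upper bound.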